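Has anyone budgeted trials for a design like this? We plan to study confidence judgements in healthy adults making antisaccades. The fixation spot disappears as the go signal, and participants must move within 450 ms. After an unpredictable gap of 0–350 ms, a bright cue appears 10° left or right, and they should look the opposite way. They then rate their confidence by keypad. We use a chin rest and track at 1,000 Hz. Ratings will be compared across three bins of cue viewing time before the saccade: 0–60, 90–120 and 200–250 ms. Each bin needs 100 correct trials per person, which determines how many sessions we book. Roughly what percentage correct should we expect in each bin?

Because the go signal comes before the cue and the deadline is tight, participants must often start preparing a saccade without knowing the answer. Your bins therefore catch that preparation at different stages, and accuracy need not rise steadily with viewing time.

At 0–60 ms, the cue has had too little time to influence the movement. These saccades are guesses and should be about 50% correct. A preference for one side will not change that if cue locations are balanced.

At 90–120 ms, something besides extra information enters. The bright onset has reached the oculomotor system and pulls the developing plan towards itself, while the instruction to look away has barely begun to act. I would expect accuracy far below chance, around 10–20%, and possibly near zero at an individual's worst point, though results on this dip differ between labs.

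By 200–250 ms, voluntary control should dominate, giving roughly 90–95% correct. Tracking at 1,000 Hz with a chin rest should resolve these windows well, and a 10° movement is easy to classify. The keypad rating comes afterwards, so it should do little to prevent capture.

The middle bin thus sets your budget. At 10% correct, it needs 1,000 trials, compared with about 200 for the earliest and 110 for the latest. It is also only 30 ms wide, so with gaps spread over 350 ms, perhaps 8% of all trials will land there. That implies around 12,500 trials per person. Its rare correct responses may mostly be lucky guesses already under way, which matters when interpreting their confidence ratings.

I would budget on 50%, 10% and 90% correct, and book about sixteen sessions of 800 trials each. After each person's first two sessions, count their correct middle-bin trials and adjust the remaining bookings. I am very confident that this bin will fall below chance, but only moderately sure of the percentage, because the timing of the dip will vary with the person and cue brightness.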